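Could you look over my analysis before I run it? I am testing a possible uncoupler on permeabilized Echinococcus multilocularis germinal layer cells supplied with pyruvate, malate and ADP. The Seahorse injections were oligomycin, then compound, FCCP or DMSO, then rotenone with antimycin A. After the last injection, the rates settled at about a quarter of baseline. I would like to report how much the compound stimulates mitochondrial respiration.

The usual approach subtracts the rate left after rotenone and antimycin A, and its weakness is that it assumes they have stopped mitochondrial respiration. One laboratory has reported that intact germinal layer cells ignore these inhibitors while still responding to FCCP. In that situation, subtraction removes nearly the whole signal, and you would use each well's fractional rise over its pre-injection rate.

Your cells are permeabilized and, decisively, their rates fell to a plateau at a quarter of baseline. The inhibitors worked, so go ahead with the standard correction.

1. Average the final plateau readings for each well, and subtract that value from its earlier readings.
2. Calculate stimulation as the corrected rate after compound minus the corrected rate after oligomycin. To compare wells, divide by the corrected baseline.
3. Compare the result with DMSO and FCCP on the same plate, across at least three independent preparations, and state the concentrations.

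Before calling the compound an uncoupler, check that it also lowers mitochondrial membrane potential, for example with TMRE.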